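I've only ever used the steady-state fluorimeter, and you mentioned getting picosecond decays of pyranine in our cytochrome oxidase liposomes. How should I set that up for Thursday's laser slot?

Use time-correlated single photon counting, exciting near 400 nm and collecting at 440 nm for protonated pyranine and 515 nm for the deprotonated form. In plain buffer, expect the blue signal to decay in roughly 100 ps with a tail, and the green to rise correspondingly and decay in about 5 ns. Ask now about the instrument response width: about 50 ps is good, whereas 200 ps makes the fast component hard to measure. A streak camera is better for that if one is available.

Load the liposomes with 1 to 2 mM pyranine, ideally at pH 6.5 to 7 so that plenty is protonated, and remove outside dye on a G-25 column on Thursday, or the decay will just look like dye in buffer. Bring free dye in the same buffer, protein-free liposomes made the same way, and oxidase liposomes without dye as a blank. Dilute to an absorbance below about 0.1 at 400 nm, and check them on your usual fluorimeter first.

Have the laser's operator handle alignment and take you through safety. Use vertical excitation, an emission polarizer at 54.7° to remove rotation effects, and a 420 nm long-pass filter to block scatter. Choose 10 to 20 MHz and channels of about 5 ps, and hold the temperature constant. Keep the count rate below 1% of the pulse rate, since pile-up distorts decays, and close the detector shutter before opening the lid.

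Start by recording the instrument response with dilute Ludox at the laser wavelength, with the filter out and the beam attenuated. Replace the filter and run free dye to confirm that everything works. Then collect at least 10,000 peak counts per sample, run the blank for the same time, and repeat the response at the end.

Fit by reconvolution with two or three exponentials, and compare mean lifetimes. If time runs short, prioritize 440 nm with and without oxidase. Trapping in phosphatidylcholine vesicles alone can roughly double the fast decay time, probably through contact with the membrane. Other lipids may differ, so use your protein-free liposomes as the baseline. Trapped pyranine can still miss proton transfer at the membrane surface, so use a lipid-tethered derivative if that is your question.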